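The crystal violet assay is supposed to measure how much bacterial film coats a well. I've been reading that it dissolves two deposits together, a ring at the air surface and a layer underneath. When only the bottom layer responds to treatment, a thick ring makes the response look trivial.

T cell titrations have a related weakness. The dose producing half the maximal response describes the bulk of the cells, so a few exceptionally sensitive ones barely register. In each method, a distinct subgroup gets lost in the overall figure.

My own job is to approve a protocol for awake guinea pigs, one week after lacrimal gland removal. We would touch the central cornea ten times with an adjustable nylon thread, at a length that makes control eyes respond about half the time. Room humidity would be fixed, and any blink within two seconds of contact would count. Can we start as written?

Those two seconds could hold both the press and its removal, in proportions depending on the operator's hand. Pressure blinks are the component I care about, like the bottom layer or the sensitive cells, and release blinks could obscure them as the ring or the majority does.

My reading suggests only a muted effect, but tear-deficient rats can do worse. At one week, they can blink less during pressure and so often on release that they seem hypersensitive. I don't know whether guinea pigs tested with this thread do so.

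I'll ask for a blinded video pilot first, trying a steady one-second hold. We'll score closures beginning during contact apart from new closures within half a second of removal. If release blinks are rare in both groups, the simple count can stay. Otherwise, pressure blinks become our sensitivity score, with release-only and combined scores reported beside it.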